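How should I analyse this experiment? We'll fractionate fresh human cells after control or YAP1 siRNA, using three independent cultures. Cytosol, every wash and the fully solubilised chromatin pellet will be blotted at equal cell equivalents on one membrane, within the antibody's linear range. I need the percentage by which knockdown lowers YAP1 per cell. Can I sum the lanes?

Saturated bands would be most people's concern, but you're working in the linear range. Separation itself can also dislodge weak binders, much as a small RNA comes off ribosomes in a sucrose gradient and looks free. YAP1 can wash off chromatin, understating binding. Labs disagree on how much, so check any future binding claim against imaging and DSP-crosslinked samples.

To distort a total, though, the dislodged protein would have to go uncounted. You load every wash, so whatever leaves the pellet appears in another lane. No crosslinker is needed. Sum the background-subtracted bands for each sample, divide knockdown by its matched control, and report the mean reduction and spread across the three cultures.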